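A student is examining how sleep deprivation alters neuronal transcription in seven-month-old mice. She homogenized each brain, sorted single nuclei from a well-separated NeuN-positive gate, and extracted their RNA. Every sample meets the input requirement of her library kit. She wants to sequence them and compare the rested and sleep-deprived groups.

A library's composition follows from the rule that admits material to the tube. Depletion with a non-neuronal cocktail admits anything insufficiently labeled. Its purity therefore varies between laboratories, and leftover endothelium or oligodendrocytes can call for CD31 or anti-O4 beads.

Here, admission required a neuronal marker. Endothelial and oligodendrocyte nuclei lack NeuN, so they fall outside the gate, and extra depletion serves no purpose. She should confirm sort purity as she routinely would, prepare all libraries identically, and run the usual differential expression analysis with each mouse as a replicate.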